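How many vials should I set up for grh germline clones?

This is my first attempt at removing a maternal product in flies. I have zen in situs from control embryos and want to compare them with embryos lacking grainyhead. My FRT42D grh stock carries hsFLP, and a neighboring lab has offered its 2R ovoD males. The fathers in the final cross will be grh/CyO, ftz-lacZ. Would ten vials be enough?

Best answer: No number will be enough, because the common 2R ovoD chromosome is lethal over grh, probably from an insertion in the gene. Use FRT42D ubi-GFP males instead. Heat-shock the larvae, mate the resulting grh/GFP virgins to your GFP-free fathers, and hand-pick nonfluorescent embryos before fixation. Those come from mutant clones and will be uncommon, so let a pilot set your scale. Also, ftz-lacZ may go undetected without maternal grh, so missing stripes don't establish zygotic genotype. Unless roughly half stain, validate another marker or report that genotype as unknown.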